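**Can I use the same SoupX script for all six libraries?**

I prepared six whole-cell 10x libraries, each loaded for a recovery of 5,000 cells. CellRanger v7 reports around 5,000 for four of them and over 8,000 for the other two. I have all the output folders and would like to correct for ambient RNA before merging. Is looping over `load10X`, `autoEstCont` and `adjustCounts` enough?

**Best answer**

Settle which barcodes are cells first, especially in those two large libraries. Automatic calling sometimes accepts near-empty droplets. Because their contents are mostly ambient RNA, they can push SoupX's estimate to several times its proper value, and your loop would then subtract real signal.

Draw a log-UMI histogram for each library. Wherever surplus calls coincide with a separate low peak, do the following.

1. Repeat `cellranger count` with `--force-cells=6000`, assuming your loading counts are reliable. The `--expect-cells` option is only a hint.
2. Confirm that some of the low peak survives. Otherwise, increase the cap, since you may be cutting into good cells.
3. Choose a UMI cutoff at the valley, separately for each library.
4. Cluster, and drop barcodes under the cutoff unless they have their own distinctive markers.
5. Recluster and run `autoEstCont` using the retained counts, new clusters and full raw matrix.

The 20% margin is a lightly tested starting point, so try neighboring caps. Apply `adjustCounts` once the estimate is stable, and revisit the calls if it remains far above 10%.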